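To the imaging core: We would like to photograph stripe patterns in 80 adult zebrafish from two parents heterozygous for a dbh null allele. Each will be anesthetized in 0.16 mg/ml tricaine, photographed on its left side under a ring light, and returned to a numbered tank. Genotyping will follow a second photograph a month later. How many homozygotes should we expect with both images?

Reply: Your plan gives a dose established in ordinary fish to a mixture of genotypes, and identifies only those that remain at the end. If one genotype tolerates the treatment poorly, it dwindles without anyone knowing which fish were lost.

You should start with about 20 homozygotes, but could finish with far fewer, because adults lacking dbh often die after 0.16 mg/ml tricaine. The cause is unknown, and there is no measured death rate from which to predict your final number.

They survive 0.08 mg/ml, a working value from one laboratory's fin clipping, so we suggest that for every fish at both sessions and at genotyping. Mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Allow for slower induction, keep each photograph as brief as a clip, and genotype any fish that dies.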